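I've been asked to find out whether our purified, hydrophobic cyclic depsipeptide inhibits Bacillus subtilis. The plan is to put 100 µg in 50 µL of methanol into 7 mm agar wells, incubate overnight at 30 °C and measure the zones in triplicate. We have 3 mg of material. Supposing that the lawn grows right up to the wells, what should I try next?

My instinct would be to add more, but I'd already be judging a water-shy substance by one heavy dose. Such materials sometimes do less as their concentration climbs, in some cases because they gather into unavailable forms. Cell culture has an example: a plant extract can make intestinal cells leak at modest doses and look harmless at higher ones, possibly because the damaging constituents precipitate.

My wells would hold 2 mg/mL and then meet watery agar. If this peptide behaves similarly, I could shelve a working antibiotic. I couldn't blame a simple solubility ceiling, since a saturated well would keep supplying compound.

So I'll go down. A hydrophobic peptide can give its widest zone at around 5 µg and none at ten times that, for reasons nobody knows. Mine may have different limits, so I'll try 0.05, 0.5, 5, 50 and 100 µg from one stock, always in 50 µL, beside methanol alone. If anything inhibits, I'll add twofold steps on both sides and record the lowest active, best and highest active doses. I won't write "inactive" on the strength of the 100 µg wells.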